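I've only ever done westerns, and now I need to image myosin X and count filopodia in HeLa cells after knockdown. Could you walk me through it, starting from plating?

I'd stain for myosin X and actin together, counting from actin because knockdown removes your tip marker. Seed 150,000 cells per six-well well and transfect next day with 10–20 nM siRNA, using two separate siRNAs and a non-targeting control. After 48 hours, replate 20,000 cells onto fibronectin-coated (10 µg/ml) #1.5 coverslips in a 24-well plate, saving the rest for a western. Let them spread for 2–4 hours.

Filopodia break easily, so skip the rinse and fix in 37°C 4% PFA for 15 minutes in the hood. Pipette down the wall and never let coverslips dry. Wash in PBS, permeabilize in 0.1% Triton for 5 minutes, and block in 3% BSA for 30.

Apply an immunofluorescence-validated myosin X antibody overnight at 4°C, starting at 1:200. Wash three times, then add Alexa 488 secondary (1:500), Alexa 568 phalloidin and DAPI for an hour in the dark. Wash and mount cells down in antifade. Include a no-primary control.

Take short confocal stacks at 63x oil in 0.3 µm steps, keeping settings identical. Expect tip dots that fade with knockdown. If controls have broken filopodia, add 0.1% glutaraldehyde and quench with borohydride.

In Fiji, count protrusions over 1 µm on 30 isolated cells per condition, blinded, and compare means from three independent experiments.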